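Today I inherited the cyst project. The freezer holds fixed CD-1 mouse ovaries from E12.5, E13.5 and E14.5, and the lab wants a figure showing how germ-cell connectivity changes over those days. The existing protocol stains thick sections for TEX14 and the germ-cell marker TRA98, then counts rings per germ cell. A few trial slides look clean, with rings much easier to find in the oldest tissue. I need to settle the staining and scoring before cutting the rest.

What would make rings easier to find at E14.5? There could be more bridges, or the same bridges could have gained TEX14. I should expect the latter to matter a lot, since TEX14 labels only around half of RacGAP-positive bridges at E12.5 and around 90% two days later. The existing protocol could give me nearly a twofold rise from maturation alone. Demanding both markers would be just as biased, because the TEX14 rings are a subset of the RacGAP rings.

My plan is as follows.

1. I will stain RacGAP alongside TEX14 and TRA98, adding a membrane marker if a channel is free.
2. Since bridges are about 1 µm across, I will image at z-steps no larger than 0.5 µm.
3. With TEX14 switched off, I will mark each RacGAP ring or side-on bar that joins two germ cells, checking it in three dimensions to exclude ordinary midbodies and remnants. That count is B.
4. I will then reveal TEX14 and grade each marked bridge as absent, partial or complete. Partial and complete together give T, because early labeling comes in patches.
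5. I will count germ cells, N, in the same volume.
6. For each ovary, I will plot B/N as abundance, 2B/N as connections per cell and T/B as the maturing or mature fraction.

Nearly every TEX14-positive bridge should also show RacGAP. If many do not, I need to fix the staining. The expected percentages have a narrow evidence base, so I will measure T/B at all three ages.

If T/B climbs while B/N stays level, my legend will say that bridges mature without becoming more numerous per cell. I cannot claim that every RacGAP-only ring is open or lasting, and any statement about cyst size will need sparse lineage labeling.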